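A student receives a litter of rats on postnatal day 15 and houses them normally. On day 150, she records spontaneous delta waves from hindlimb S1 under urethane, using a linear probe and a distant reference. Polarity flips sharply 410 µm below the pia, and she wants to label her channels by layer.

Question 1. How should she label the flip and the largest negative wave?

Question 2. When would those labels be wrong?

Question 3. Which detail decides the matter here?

Answer 1. Use the standard adult labels, placing the flip in layers II–III and the largest negativity in layer V.

Answer 2. They would fail in recordings made at days 14–16. Layers then have nearly adult thickness, but immature middle-layer currents leave a gradual reversal at about 750–900 µm, in layers IV–V, with the largest negativity in layer VI. Scaling adult depths down increases the error.

Answer 3. Age at recording decides it. By day 150 the middle-layer currents are mature, so she can label her channels as usual.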